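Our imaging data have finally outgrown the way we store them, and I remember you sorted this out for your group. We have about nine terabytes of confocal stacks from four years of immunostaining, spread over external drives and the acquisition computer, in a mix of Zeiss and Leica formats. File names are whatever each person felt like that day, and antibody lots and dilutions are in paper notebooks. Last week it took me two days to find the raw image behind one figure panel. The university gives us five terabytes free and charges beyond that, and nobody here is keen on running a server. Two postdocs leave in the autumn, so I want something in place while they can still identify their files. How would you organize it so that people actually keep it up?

I'd use university-managed storage, one folder per experiment and one shared spreadsheet. Pay for the extra terabytes, which will probably cost less than the time spent pruning.

1. Copy everything now into a read-only legacy folder, organized by source drive, and verify it with checksums. Confirm that the university keeps backups, and ask about a cheaper archive tier.
2. Have the departing postdocs index their data first, starting with published and pending figures. Book two days each this month, scan their notebook pages, and test the result by having someone else find a panel.
3. Give new experiments an ID such as 20250614_AB_01, with raw and analysis subfolders. Keep the native Zeiss and Leica files, which preserve metadata and open in Fiji. Don't rename old files, since that breaks links.
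4. Keep each spreadsheet row to ID, person, sample, antibodies, lots, dilutions, notebook page and path. Dropdown lists make that a two-minute job.
5. Require a source list for every figure, linking panels to raw files.

People keep it up when it's the easiest route, so have the acquisition computer copy data over nightly, put the ID on every lab meeting slide, and have one person check monthly for missing rows.

OMERO is better for browsing and searching images, but only worthwhile if your university will host it.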